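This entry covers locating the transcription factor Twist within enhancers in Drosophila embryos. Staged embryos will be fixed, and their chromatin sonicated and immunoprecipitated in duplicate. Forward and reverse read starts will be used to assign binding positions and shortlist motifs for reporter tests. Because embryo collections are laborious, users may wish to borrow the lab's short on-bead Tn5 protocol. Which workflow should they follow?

Positions here come from strand-specific 5′ ends, so the way adapters are attached matters. With a few sequence-specific yeast factors, tagmenting sonicated chromatin places many ends on the wrong side of the site. Whether this carries over to flies is an open question.

1. Sonicate to 100–500 bp and immunoprecipitate, so that fragment ends flank Twist.
2. Attach adapters by ligation. It adds no cuts and keeps forward ends left and reverse ends right.
3. Profile both strands at strong, isolated motifs over 200 bp and 2 kb, since tight windows conceal shoulders.
4. Shift each strand inward by half the interpeak distance, then take the summit, which estimates the bound position.
5. Before adopting Tn5, prepare both library types from split duplicates at matched depth and size selection. Compare background-subtracted wrong-side fractions to detect mixing. Reject Tn5 if it is consistently higher, and accept it for positioning if both are similarly low. If both are high, review background, site clustering and read handling.

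Use ligation by default and ChIP-exo 5.0 for near-base assignments.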